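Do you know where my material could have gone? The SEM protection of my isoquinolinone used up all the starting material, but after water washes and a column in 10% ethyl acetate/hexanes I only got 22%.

My best bet is that it's still on the column. Isoquinolinones can react on either nitrogen or oxygen, and 10% ethyl acetate may have brought off only the fast O-SEM ether, leaving the more polar N-SEM lactam behind. If you still have the silica, flush it with 50% ethyl acetate, then neat ethyl acetate, then 10% methanol in DCM. Run each flush against starting material and your isolated product in 30 to 50% ethyl acetate.

What you find should separate the likely causes:

- A new, slower spot suggests the N-SEM isomer. If that's your target, just collect it and use a 10 to 50% gradient next time.
- Returned starting material suggests cleavage, since O-SEM is acid sensitive and can come off on silica. Reprotect it, wash with bicarbonate, and use 1% triethylamine in the eluent or switch to neutral alumina.
- Empty flushes point to the workup, especially if you had plenty of DMF or an emulsion. Add salt to the aqueous washes, extract three times with ethyl acetate, and check any solid at the interface.

Confirm which isomer your 22% is before changing the reaction. The SEM methylene between the heteroatoms typically appears around 71 to 78 ppm in the carbon spectrum for N-SEM, and around 90 ppm for O-SEM, so a quick HSQC should settle it.

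For N-protection, I'd use sodium hydride (1.2 equivalents) in THF at 0 °C for 30 minutes, then add SEMCl (1.2 equivalents) and warm to room temperature. For O-protection, silver carbonate in toluene in the dark is the usual choice, but with chloromethyl ethers it can give the N-isomer instead. Try it on a small scale alongside DIPEA in DMF and check both by NMR, since your ring may favour nitrogen either way. If the O-SEM ether proves elusive or too fragile, a methyl or benzyl ether made from the corresponding chloroisoquinoline is sturdier.

If everything has been thrown away, repeat on 50 to 100 mg and take a crude NMR with an internal standard. A good crude yield puts the loss on the column, while a poor one puts it in the reaction or washes.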